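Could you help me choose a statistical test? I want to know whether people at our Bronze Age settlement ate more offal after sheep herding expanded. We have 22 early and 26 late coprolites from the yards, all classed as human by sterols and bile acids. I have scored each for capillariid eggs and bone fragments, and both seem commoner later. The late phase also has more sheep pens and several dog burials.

Fisher's exact test will do, but first establish which specimens belong in the table. Coprolites with convincing human lipids can be rich in dog DNA. If more dogs were scavenging your later yards, they could create this trend without any change in human diet.

Shotgun sequence the interiors of all 48, aiming for 2–4 million reads each. Include those without bone or eggs, since an ordinary appearance does not establish a human source. Count deduplicated dog reads (D) and human reads (H), and confirm that they are short and show terminal C-to-T damage. Calculate D/(D+H). Neither a cutoff nor the lipid error rate is established, so judge it against blanks, yard sediment and securely attributed coprolites.

Build your table of phase against presence or absence only from specimens whose DNA and lipids both indicate humans. List dog-dominated specimens as possibly canine and failures as unconfirmed, by phase. Then run the test, remembering that capillariid eggs can pass through with eaten liver without infecting anyone.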